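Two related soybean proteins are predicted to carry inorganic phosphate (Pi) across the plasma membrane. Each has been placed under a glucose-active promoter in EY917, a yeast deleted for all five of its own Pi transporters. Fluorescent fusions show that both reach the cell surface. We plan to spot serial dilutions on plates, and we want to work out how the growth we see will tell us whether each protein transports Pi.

The natural first choice is to offer Pi as the only phosphorus source. Consider a simplified budget in which visible growth requires a phosphorus supply above T, and the candidate delivers u. A spot appears only if u > T. An inactive protein and one with 0 < u < T therefore look identical.

Now add glycerol-3-phosphate (G3P), an organic source providing a basal supply b that permits growth. The empty vector receives b and the candidate receives b + u. While phosphorus remains limiting, even a small u can improve growth. Without Pi, u is zero, so an advantage due to Pi transport must vanish.

The design follows from this. Pour selective glucose plates containing 0, 0.1, 1 and 10 mM Pi, with and without 1 mM G3P added after cooling. Pregrow in 1 mM G3P, wash, starve of phosphorus for four hours, and spot beside empty-vector, known-transporter and wild-type controls. At 28°C, score G3P plates at about three days and the rest for up to six.

Rescue on Pi alone is strongest, while a Pi-dependent advantage requiring G3P suggests weak activity. Experimental support covers few proteins, so test that inference with radiolabeled Pi.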